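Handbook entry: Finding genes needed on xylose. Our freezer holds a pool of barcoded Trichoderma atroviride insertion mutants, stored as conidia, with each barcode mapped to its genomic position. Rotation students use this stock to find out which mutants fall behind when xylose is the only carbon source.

1. Save some fresh conidia, because scores need a starting reference.
2. Spread others on 1% xylose minimal agar. Avoid shaken mycelium, whose replicate scores can correlate near 0.1, versus roughly 0.6 for plate-grown spores.
3. Inoculate matching glucose plates to expose general sporulation defects.
4. After about 84 hours at 28 °C, collect, mix and sequence each replicate's new conidia, since spores package nuclei separately.
5. Keep genes depleted against both reference and glucose, because these are xylose-specific.
6. Check replicate agreement before expanding, because supporting evidence is limited.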